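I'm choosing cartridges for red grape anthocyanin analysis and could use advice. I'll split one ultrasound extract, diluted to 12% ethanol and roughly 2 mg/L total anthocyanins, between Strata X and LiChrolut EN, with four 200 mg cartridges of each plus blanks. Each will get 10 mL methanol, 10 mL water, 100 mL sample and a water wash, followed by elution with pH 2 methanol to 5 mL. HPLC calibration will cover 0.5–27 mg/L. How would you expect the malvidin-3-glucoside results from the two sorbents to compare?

Both are polymeric reversed-phase sorbents with high surface area, and both retain aromatic compounds such as malvidin-3-glucoside well from a mostly aqueous sample. Acidified methanol is a suitable eluent for either.

A 100 mL load may look large for a 200 mg bed, but saturation depends on the mass applied. At 2 mg/L you are loading only about 0.2 mg of anthocyanins, or 0.1% of the sorbent mass, whereas these polymers typically hold roughly 5–10% of their mass. Even a tenfold excess of other grape phenolics would leave ample room, and sugars and most small acids largely wash through. The 12% ethanol weakens retention somewhat, but it is still a weak eluent for this pigment on these phases, so I would not expect appreciable breakthrough.

Going from 100 mL to 5 mL concentrates the sample twentyfold, giving about 40 mg/L total anthocyanins at full recovery. If malvidin-3-glucoside makes up roughly half, as is common in red grapes, its peak will correspond to about 20 mg/L, within your calibration range.

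I would expect the two sorbents to give closely similar malvidin-3-glucoside results, with high recovery and roughly 1 mg/L when calculated back to the diluted extract. Any difference should be modest, so unless your four replicates show a consistent gap, choose on repeatability, ease of flow and price.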